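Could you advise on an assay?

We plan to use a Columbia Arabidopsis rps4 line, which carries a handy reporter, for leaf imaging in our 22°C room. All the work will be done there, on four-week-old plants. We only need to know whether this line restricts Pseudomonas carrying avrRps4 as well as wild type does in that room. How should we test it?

This resembles a familiar trap, in which a missing defence is overlooked because another produces the same outcome. An rps4 knockout can look normal at 22°C, partly through SNC1, while being fully susceptible at 24°C. Labs don't all agree, so anyone measuring RPS4's own contribution should check both.

You, however, are asking how protected the line is where you'll use it. Protection from a backup counts equally, so it can't make your answer wrong.

Test at 22°C as usual. Infiltrate the line and wild type with effector and empty-vector bacteria at 5×10⁴ CFU/mL, count on days 0, 2 and 4, and compare their protection.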